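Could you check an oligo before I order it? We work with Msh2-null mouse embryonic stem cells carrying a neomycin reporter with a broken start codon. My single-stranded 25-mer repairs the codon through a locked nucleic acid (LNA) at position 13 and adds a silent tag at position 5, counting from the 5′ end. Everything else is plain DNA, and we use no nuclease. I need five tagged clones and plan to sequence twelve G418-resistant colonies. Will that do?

First, make linkages 5–6, 6–7 and 7–8 phosphorothioate. Keep the tag as ordinary DNA, the LNA at 13 and all other linkages as phosphodiesters.

After annealing, an unidentified endonuclease appears to remove the first six to eight nucleotides. A cut between your changes discards the tag but still gives a resistant colony, so your twelve picks would probably include only one or two tagged clones. Protecting the bonds immediately 3′ of the tag can raise retention from roughly a tenth to roughly nine tenths. Protecting the 5′ terminus does not help, because the cut is internal. A block further inward leaves cleavable bonds beside the tag and loses about half.

These expectations rest on one locus and one position, so pilot the plain and protected oligos together. Compare resistant colonies per cell multiplied by the tagged fraction. Plate generously, since the 5′ mismatch lowers yield. Then sequence about ten colonies from the protected oligo and keep spares. That gives five clones with 95% probability provided retention is at least 70%.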